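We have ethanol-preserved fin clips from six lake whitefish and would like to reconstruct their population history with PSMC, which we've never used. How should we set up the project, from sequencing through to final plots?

I would sequence each fish to 25 to 30x with 150 bp paired-end Illumina reads and run PSMC on each separately. Your main hazard is the salmonid genome duplication, because collapsed duplicates create false heterozygotes.

1. Extract DNA after drying off the ethanol, aiming for about 1 microgram of intact DNA for PCR-free libraries. Budget roughly 90 Gb per fish. If money is short, sequence fewer fish rather than dropping below 18x.

2. Trim with fastp, map with BWA-MEM2 to the chromosome-level Coregonus clupeaformis assembly, and mark duplicates.

3. Call each fish with bcftools mpileup and call -c, retaining invariant sites. Require mapping quality 30, base quality 20, and depth from 10 to twice the mean.

4. Exclude the sex chromosome, repeats, and regions with excess depth or heterozygosity across all six fish. Convert with vcfutils.pl vcf2fq and fq2psmcfa.

5. Run psmc -N25 -t15 -r5 with each of -p "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6". The last two split the first time interval, which can remove a false recent peak or create one, depending on the genome. For each fish, keep the pattern that minimises extreme one-interval spikes (unsplit if all are clean), report it, and put the alternatives in a supplement. Then use splitfa and psmc -b for 100 bootstraps per fish with its chosen pattern.

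6. Plot with psmc_plot.pl, supplying a published salmonid mutation rate per generation (-u) and a generation time suited to your population (-g). Show plausible alternatives, since the rate rescales both axes and generation time shifts the dates.

Take one fish through everything first, then overlay all six. Fish from one population should nearly coincide, so check any outlier for low depth, contamination or hybrid ancestry.

Expect useful resolution from roughly 10,000 or 20,000 years ago back to several hundred thousand. Most whitefish lakes are postglacial, so the curves will mainly describe ancestral lineages. For history within a lake, use SMC++ with 10 to 20 fish, or GONE with 30 to 50 for the last hundred or so generations.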